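An immunologist would naturally assume that wild-type B cells make an ideal baseline for knockout cells in the same mouse. From my reading, though, a strong knockout can hold its neighbours back, possibly by taking their T cell help. Much of its apparent advantage can then be their loss.

Urine chemists put similar trust in osmolality, a measure of overall concentration by which they divide their readings. Drinking lowers it, so any compound that fails to dilute along with the urine seems to rise. In both fields, I notice, the baseline takes part in the experiment, and only looking at it separately reveals that.

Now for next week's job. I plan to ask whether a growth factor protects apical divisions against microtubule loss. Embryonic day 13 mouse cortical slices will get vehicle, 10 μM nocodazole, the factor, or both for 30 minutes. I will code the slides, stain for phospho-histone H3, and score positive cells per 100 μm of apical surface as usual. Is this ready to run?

My baseline is a length of living tissue sitting in the drug, so it can respond just as the wild-type cells and osmolality do. Their decline raises a result, whereas a longer surface would lower mine. Nocodazole can thin the wall and lengthen the apical side 1.2–1.3-fold, taking roughly 20% off density by geometry alone. If my factor merely preserved tissue shape, I would announce that it rescued mitosis.

Experience elsewhere is mixed, so I need my own measurements before this is ready. I will add images before and after treatment and trace the surface between the same landmarks. Each arm gets its own expansion factor, its after/before ratio divided by that of vehicle. I will multiply each treated density by the appropriate factor, carry its uncertainty forward, and look for protection only in the corrected values.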